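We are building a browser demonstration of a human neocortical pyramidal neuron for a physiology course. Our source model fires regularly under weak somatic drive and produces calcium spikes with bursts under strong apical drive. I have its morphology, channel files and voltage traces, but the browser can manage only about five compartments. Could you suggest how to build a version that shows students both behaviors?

Plan around the electrical distance from the soma to the calcium spike zone. A routine collapse shrinks it, so your demonstration could fire regularly yet never burst. Raising calcium conductance may not repair that.

First, preserve the soma and pool the dendrites into three consecutive cylinders. From the branch radii r and lengths l in each pool, assign radius √(Σr²) and length Σ(lr)/Σr.

Second, put a long, slender link between the soma and those cylinders, with dendritic channels and passive properties. Divide the source model's dendritic area by the new area, link included. Multiply dendritic capacitance, calcium shell depth, and densities of channels, pumps and exchangers by that factor.

Third, and most importantly, scan link lengths across several hundred micrometers using the axial resistivity you will deploy. Refresh the factor and run both stimuli at every length. Explore both directions, because an overlong dendrite also loses bursts.

Choose a length that reproduces regular firing and calcium-driven bursts at both recording sites. The recipe comes from a single Purkinje model, so this comparison is your evidence that it transfers.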